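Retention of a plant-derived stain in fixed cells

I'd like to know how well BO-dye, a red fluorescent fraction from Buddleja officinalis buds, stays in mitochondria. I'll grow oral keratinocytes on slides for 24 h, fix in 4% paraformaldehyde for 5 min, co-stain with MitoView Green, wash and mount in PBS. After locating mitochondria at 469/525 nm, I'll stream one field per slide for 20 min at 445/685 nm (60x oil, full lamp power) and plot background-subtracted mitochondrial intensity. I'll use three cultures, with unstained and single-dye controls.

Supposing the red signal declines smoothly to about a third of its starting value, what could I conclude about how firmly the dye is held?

Let's draw the two ways we can lose red signal: dye can leave the mitochondria, or it can stay put and stop fluorescing. Our measurement adds the two together, and both can give a smooth decline.

How large could the second be? We're focusing full-power blue light through a 60x oil objective for 20 uninterrupted minutes, in PBS with no antifade. A bleaching half-time of roughly 13 minutes would explain the whole fall to a third, and many ordinary fluorophores fade faster than that under such conditions. Blue excitation with emission near 685 nm also suggests a chlorophyll-like pigment, which would be prone to photo-oxidation. Meanwhile, we have already washed off the loosest dye, and no flow carries more away.

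Do our controls separate the two? Unstained and single-dye slides check autofluorescence and bleed-through, but they don't distinguish bleaching from release. MitoView Green can't serve as a reference either, because it bleaches at its own rate.

So we could conclude essentially nothing about how firmly the dye is held. Bleaching is likely to account for much of the decline, and even perfectly retained dye could give this curve. To measure retention, let's keep slides dark and take brief, low-power images at zero and 20 minutes, including fields well away from the streamed one. If those stay bright while the streamed field fades, the loss is caused by light. We can then compare dark slides with and without repeated PBS exchanges, at equal total exposure, to measure washout.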